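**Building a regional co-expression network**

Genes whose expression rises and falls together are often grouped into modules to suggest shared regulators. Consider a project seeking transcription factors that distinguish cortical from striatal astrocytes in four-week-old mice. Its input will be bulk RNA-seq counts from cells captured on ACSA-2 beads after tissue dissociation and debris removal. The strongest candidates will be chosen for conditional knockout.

Remove O4-positive cells before labelling the astrocytes. Incubate the Fc-blocked suspension with anti-O4 beads for 15 minutes in the cold, wash, run it through a magnetic column, and perform ACSA-2 selection on the flow-through and washes. Otherwise oligodendroglia can make up a third of each sample, and their fluctuating share can create a convincing module that nominates the wrong cell's regulators. Expect astrocyte content to climb from roughly 60% to 85%. As these estimates are provisional, confirm them by ACSA-2 and O4 staining in each region before fitting the network.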